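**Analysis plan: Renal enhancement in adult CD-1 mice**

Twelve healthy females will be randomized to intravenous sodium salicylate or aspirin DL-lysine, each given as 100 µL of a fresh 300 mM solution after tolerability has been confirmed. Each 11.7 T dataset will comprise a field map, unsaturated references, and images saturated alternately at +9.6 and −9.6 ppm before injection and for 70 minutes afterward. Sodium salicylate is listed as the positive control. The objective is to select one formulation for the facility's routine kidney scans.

**Comparison.** Both arms will be treated as candidates and compared two-sidedly. Salicylate will not define maximal enhancement, and the ratio between arms will not be reported as percent conversion. That would assume identical distribution. Although aspirin is undetectable at this offset until hydrolyzed, conversion takes only minutes, and delivery may dominate. We anticipate faster and roughly threefold greater enhancement with aspirin.

**Processing.** After checking field maps, we will calculate ST = 1 − Mz(+9.6 ppm)/M0, where Mz and M0 are the saturated and unsaturated signals. Each animal's baseline mean will be subtracted. A moving average, initially 20 images, will be fixed from pilot curves so that it preserves the rise. Muscle should remain near baseline.

**Endpoints.** The primary endpoint is each mouse's mean kidney enhancement at 30–40 minutes, when both agents should peak. The first few minutes cannot separate them. We will report the difference with a Welch 95% confidence interval, with rising slope as a secondary endpoint.

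**Limits.** Support for the anticipated ratio is sparse, so our own estimate will govern selection. Mechanistic claims would require at least T1 correction and lysine-only controls.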